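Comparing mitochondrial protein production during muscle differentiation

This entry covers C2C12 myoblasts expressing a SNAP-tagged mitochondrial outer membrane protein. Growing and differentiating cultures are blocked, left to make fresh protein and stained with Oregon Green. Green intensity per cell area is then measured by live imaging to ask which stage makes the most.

1. Wash cold and image immediately, alongside tag-negative and freshly blocked controls. During the customary warm washout, mitophagy can erase signal and make fast turnover look like low production.
2. Image parallel dishes after 30, 60 and 120 minutes at 37°C with 20 nM bafilomycin A or vehicle. Fading that the drug slows indicates lysosomal clearance.
3. Divide each background-subtracted signal by its starting value. The evidence for rapid loss comes from activated mouse T cells, so muscle needs its own check.
4. Use the immediate reading for synthesis if either stage fades. Keep the ordinary washout if both are stable.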